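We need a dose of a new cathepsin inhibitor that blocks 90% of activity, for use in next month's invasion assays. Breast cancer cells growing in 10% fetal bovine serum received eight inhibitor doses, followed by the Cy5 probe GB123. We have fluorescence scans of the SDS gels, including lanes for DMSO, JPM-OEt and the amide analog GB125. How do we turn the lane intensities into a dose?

Start from what makes a lane fluoresce. Active cathepsins react with the warhead and contribute a signal C at roughly 24–35 kDa. Carried-over serum albumin contributes A near 66 kDa, because non-quenched Cy5 probes can label it without the warhead, and that signal survives SDS-PAGE. Expect this strong band with both GB123 and GB125. The quenched probe GB119 would give only a weak one, but may miss cathepsin B.

A dose that blocks a fraction f of activity leaves a lane total of C(1 − f) + A. Whole-lane inhibition is therefore f × C/(C + A). If A happened to equal C, complete inhibition would read as 50%, and no dose would appear to reach your target.

To eliminate A, box individual bands that JPM-OEt suppresses and GB125 fails to label. Subtract local background, normalize for loading, and calculate f = 1 − (treated band/DMSO band). Fit f against concentration for each cathepsin and read off the dose at 0.9.

No general ratio of A to C is established, so measure it on your own scans.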